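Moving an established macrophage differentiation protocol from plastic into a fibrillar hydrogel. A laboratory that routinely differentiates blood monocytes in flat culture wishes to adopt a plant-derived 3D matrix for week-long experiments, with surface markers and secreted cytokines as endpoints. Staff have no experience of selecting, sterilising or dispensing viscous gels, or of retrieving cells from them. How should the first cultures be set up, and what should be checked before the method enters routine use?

Start with a ready-sterile, low-endotoxin nanofibrillar cellulose gel, keeping the usual medium and growth factors and running plastic controls alongside. Choose unmodified fibrils, since phosphorylated and, less strongly, carboxylated ones (the usual "anionic" grade) can induce CD206 by themselves. Practise dispensing with a positive-displacement pipette first, and don't filter-sterilise the gel.

Compare 0.4, 0.6 and 0.8% gel at about one million monocytes per mL, adding cells concentrated to avoid over-dilution. Use 100 µL per low-attachment 96-well with 100 µL of medium on top. Replace half the overlay gently every two to three days, and retrieve cells with the supplier's cellulase at 37°C.

Before routine use, check across three donors that:

- Cells remain suspended, with consistent recovery and viability above about 80%.
- Markers survive digestion, using cellulase-treated plastic controls.
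- The gel alone doesn't shift markers, comparing gel and plastic without growth factors.
- Cytokines spiked into cell-free gel are recoverable.
- Unstimulated cultures release little TNF but respond to LPS.

Adopt the softest gel that passes, expecting some phenotypic differences from plastic.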